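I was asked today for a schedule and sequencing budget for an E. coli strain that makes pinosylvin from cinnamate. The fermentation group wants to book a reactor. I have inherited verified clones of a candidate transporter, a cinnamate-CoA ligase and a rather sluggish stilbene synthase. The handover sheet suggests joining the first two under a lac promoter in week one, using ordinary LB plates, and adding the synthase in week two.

I should budget for one three-gene assembly and drop the two-gene intermediate. That small plasmid looks like the quick part, but it could stall the whole schedule. The lac promoter is never fully off, and I cannot assume LB lacks acids that this ligase accepts. With import and activation running, the cell's limited CoA could end up stuck in a thioester it cannot use.

The synthase releases CoA, and E. coli already makes the malonyl-CoA it needs. Does its sluggishness matter? Probably not during cloning, when it only has to clear a trickle. It does need to be on that plasmid by the time the other two genes meet.

I will reserve no money for screening extra colonies of the intermediate. I will reserve time for a ligase assay and for cinnamate growth curves against a transporter-free strain, induced and uninduced, because survivors may have lost either activity.

I am extrapolating from qualitative experience with benzoate, so I cannot quote a success rate. The reactor booking stays provisional until a clone passes both checks.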